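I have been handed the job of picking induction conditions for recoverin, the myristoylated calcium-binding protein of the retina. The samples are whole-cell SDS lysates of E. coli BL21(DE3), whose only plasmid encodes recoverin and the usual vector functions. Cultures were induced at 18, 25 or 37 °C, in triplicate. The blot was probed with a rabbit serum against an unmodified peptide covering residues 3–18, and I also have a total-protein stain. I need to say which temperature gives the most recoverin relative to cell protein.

My first question is whether band strength means the same thing in every lane. A serum made against a bare peptide this close to the N-terminus can largely overlook a protein once Gly2 carries myristate, even on a denaturing blot. That would matter for retinal extracts or for bacteria supplied with N-myristoyltransferase.

However, E. coli has no such enzyme of its own, and this plasmid does not provide one. The recoverin is unmyristoylated at all three temperatures, so there is no fatty acid to interfere with binding. I can use the serum in the normal way.

I will dilute the strongest lysate in twofold steps to find the linear range, and reload the samples if any fall outside it. Then I will subtract background from each recoverin band, divide by that lane's total-protein signal, and average the triplicates. The temperature with the highest mean is my answer, provided that its lead exceeds the scatter between cultures. A faint band here simply means that the culture accumulated less recoverin.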